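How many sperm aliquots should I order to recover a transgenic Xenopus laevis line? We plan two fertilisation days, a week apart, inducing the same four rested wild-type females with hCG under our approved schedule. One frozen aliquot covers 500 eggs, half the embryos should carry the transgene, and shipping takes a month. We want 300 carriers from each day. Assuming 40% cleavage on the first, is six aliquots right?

Best answer. Your sum applies one conversion rate to both a first collection and a prompt repeat from the same donors. Donors can restore the volume of what they give without its success rate being the same, since those are distinct properties. When a scarce supply is spent per attempt, it's the success rate that sets the bill.

Sperm is spent per egg, whether that egg cleaves or not. Three aliquots cover 1,500 eggs and give your 300 carriers at 40%. On the second day the same three might give about 200. With eggs still abundant, you would probably blame the frozen sperm, and be a month away from replacing it.

Rested laevis females lay about as many eggs when re-induced after seven days, but you should budget for roughly two-thirds of their earlier cleavage proportion. The reduction is less certain than the maintained yield, its cause isn't known, and using it with frozen sperm is an extrapolation.

Taking 0.65 × 40% gives 26%, so 600 embryos need about 2,300 eggs, or five aliquots. Order at least eight in total, three for the first day and five for the second, and preferably a spare. Keep each female's eggs in their own dishes, and score cleavage early so that you can put the spare on the best clutch.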